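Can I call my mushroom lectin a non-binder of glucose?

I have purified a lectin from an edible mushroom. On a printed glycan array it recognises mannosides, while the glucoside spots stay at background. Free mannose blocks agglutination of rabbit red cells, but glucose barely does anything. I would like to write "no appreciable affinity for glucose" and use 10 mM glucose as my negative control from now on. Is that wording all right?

**Best answer:** Not yet, because both tests can miss the same site. Array sugars are usually attached through the anomeric carbon, so they cannot enter a pocket that buries the anomeric hydroxyl. Inhibition reports only on sites that grip the red cells. A separate pocket could therefore hold free glucose as tightly as your lectin holds mannose. Nobody knows how common this is.

Measure binding in solution by isothermal titration calorimetry, running mannose, glucose and a few other possible controls. Start with about 50 µM protein and twenty 2 µL injections of 20–50 mM sugar in matched buffer. Subtract sugar-into-buffer heats, and aim to finish severalfold above the dissociation constant, Kd. Repeat flat titrations at another temperature, since binding sometimes yields little heat.

Then calculate occupancy as [sugar]/(Kd + [sugar]). If Kd were 2 mM, your 10 mM control would fill 83% of its sites. Pick a sugar with occupancy near zero.

Meanwhile, write that immobilised glucosides were not bound, free glucose competed poorly, and affinity for free glucose is undetermined.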